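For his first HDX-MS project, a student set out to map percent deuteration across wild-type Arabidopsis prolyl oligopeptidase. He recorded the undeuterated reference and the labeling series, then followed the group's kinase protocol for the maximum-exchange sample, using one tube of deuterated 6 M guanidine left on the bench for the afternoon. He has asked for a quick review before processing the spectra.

The kinase protocol overlooks that this protein can cleave itself. Neither guanidine nor its preference for small substrates guarantees protection, so peptides containing proline or alanine may be absent from that tube. Repeat it with enzyme fully blocked by an active-site inhibitor before guanidine is added, and use this to correct susceptible peptides. Run an inhibitor-free partner too, because a covalent adduct can hide the catalytic peptide. The size of the effect is not established. Judge it by which reference peptides fade without inhibitor and return with it.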